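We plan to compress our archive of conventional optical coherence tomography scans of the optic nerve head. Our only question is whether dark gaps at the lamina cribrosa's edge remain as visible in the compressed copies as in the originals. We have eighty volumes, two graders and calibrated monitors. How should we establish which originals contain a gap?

Your reference will rest on several views of a single acquisition, and such views repeat any error made in acquiring it. With conventional scans, scleral birefringence can produce a dark band that passes for disinsertion on successive slices and en face. Some of your gaps may well be of that kind.

To mislead you, though, the band would have to be taken as evidence about tissue. You are asking whether a copy preserves its original. A dark band that disappears on compression is a failure of copying, whatever first made it dark.

So use ordinary grading. Mark gaps that appear on adjacent B-scans and en face in the originals. Then have both graders read originals and copies in shuffled order, unaware of which is which, and report how many gaps are kept, lost or introduced.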